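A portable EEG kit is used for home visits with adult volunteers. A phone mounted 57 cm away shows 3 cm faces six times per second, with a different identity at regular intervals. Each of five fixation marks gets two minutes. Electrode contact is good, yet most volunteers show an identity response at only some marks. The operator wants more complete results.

The usual remedy is to keep the compact display and center everyone's gaze, but central fixation cannot rescue faces this small. At 3°, the identity response is so weak that only about one adult in seven passes at all five marks.

Use a screen that shows faces at least 6.7 cm tall at this distance. That gives 6.7°, where detection levels off. If visits allow just one mark, put it slightly below the nasion, a sensible though unproven choice. Check detection rates on your own kit, and retest misses at other marks.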